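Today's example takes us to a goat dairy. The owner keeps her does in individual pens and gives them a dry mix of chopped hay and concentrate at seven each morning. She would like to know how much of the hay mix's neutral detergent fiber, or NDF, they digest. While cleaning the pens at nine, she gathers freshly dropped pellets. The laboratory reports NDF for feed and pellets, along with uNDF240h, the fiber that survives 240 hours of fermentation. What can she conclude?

She has only a nine o'clock answer. In cows fed this way, fecal uNDF240h and calculated fiber digestibility tend to bottom out 0–4 hours after feeding and approach their peak around hour 12. Sampling at hour 8, or averaging hours 12 and 24, better represents their day.

That evidence is limited, and goats may differ. She should sample every three hours for three days, calculating 100 × [1 − (feed uNDF240h / fecal uNDF240h) × (fecal NDF / feed NDF)] from dry matter values. Then she can choose an hour that matches her goats' daily mean.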